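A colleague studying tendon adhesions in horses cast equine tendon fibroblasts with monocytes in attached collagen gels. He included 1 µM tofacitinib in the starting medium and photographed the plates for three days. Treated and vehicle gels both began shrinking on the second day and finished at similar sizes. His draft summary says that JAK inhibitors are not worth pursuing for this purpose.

The conclusion is premature because he tested only one addition time. In comparable gels, tofacitinib can miss at setup yet block most contraction when introduced a day later, the reverse of TGF-β receptor inhibition. He should repeat with vehicle, 0 h and 24 h-only arms, dosing into existing medium before shrinkage starts. The key comparison is percent area lost in delayed versus vehicle gels, paired by horse. Topping up cannot replace that drug-free first day. The equine window is unknown, so a further negative warrants other times and a phospho-STAT3 check.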